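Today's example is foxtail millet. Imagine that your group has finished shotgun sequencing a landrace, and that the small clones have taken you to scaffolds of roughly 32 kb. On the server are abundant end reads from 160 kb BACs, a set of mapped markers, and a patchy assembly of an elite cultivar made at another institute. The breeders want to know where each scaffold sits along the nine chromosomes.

Think about where those reads come from. We clone a long molecule and sequence a few hundred bases at either end. We learn nothing about the middle, which here holds about four other scaffolds. So one chain collects scaffolds one, six and eleven, while another collects two, seven and twelve. Each leaves blank space for the other, and the same region gets counted repeatedly. Would more BACs help? Not reliably, because they all take similar strides.

You must connect neighbors first, and that patchy cultivar lets you do it, since independent assemblies mostly break at different spots. Align the two and chain the strong hits into unique anchors. Where your scaffolds sit side by side on one of theirs, and two pieces of evidence agree, join them. You are borrowing order and direction, and no sequence. BACs come next, and markers last.

This rests on limited experience and assumes collinear genomes. So plot your markers to look for rearrangements, and be suspicious if your total span greatly exceeds the genome size.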